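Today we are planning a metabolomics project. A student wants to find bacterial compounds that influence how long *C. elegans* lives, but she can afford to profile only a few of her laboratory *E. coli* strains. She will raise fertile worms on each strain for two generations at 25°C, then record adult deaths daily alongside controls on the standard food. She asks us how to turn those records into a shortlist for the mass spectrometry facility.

Any strain she wrongly discards will never be profiled, so think about what her filter can detect. Under these conditions, a better food mostly spares young adults, while the longest lives barely change. The familiar logrank test lets late deaths wash out that benefit, and can discard a food that adds a day or two to mean lifespan.

She should therefore name the generalized Wilcoxon test as primary before scoring begins. At each death time, take one group's observed minus expected deaths, O−E, and its variance, V. Then calculate Z = Σw(O−E)/√(Σw²V), with w equal to the number still at risk. Early deaths now count most. She compares each strain with the control, stratifies by trial and corrects for multiple comparisons. She also reports logrank, where w = 1, without picking whichever p-value is smaller.

To rank the candidates, she uses differences in Kaplan-Meier mean lifespan with confidence intervals. Finally, she plots daily mortality on a log scale. If early separation and later convergence recur across trials, she is seeking compounds that reduce early mortality. She has not shown slower aging.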